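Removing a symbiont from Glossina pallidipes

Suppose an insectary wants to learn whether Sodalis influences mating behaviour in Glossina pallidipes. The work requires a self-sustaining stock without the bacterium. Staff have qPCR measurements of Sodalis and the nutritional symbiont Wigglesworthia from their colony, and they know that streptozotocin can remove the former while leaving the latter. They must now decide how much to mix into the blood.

Choose the dose by counting larvae as well as bacteria. In G. morsitans morsitans, 2.5–20 µg/ml causes ovarian atrophy and ends deposition after one cycle without lowering Wigglesworthia, so qPCR alone can endorse a sterilising treatment. Continuous feeding at 0.5 µg/ml maintains fecundity and produces cleared progeny. Because that evidence comes from a single colony, pilot a narrow range around 0.5 µg/ml in G. pallidipes, dosing every meal from emergence. Adopt the lowest concentration that gives Sodalis-free offspring while larvae per surviving female match untreated controls through at least two cycles.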